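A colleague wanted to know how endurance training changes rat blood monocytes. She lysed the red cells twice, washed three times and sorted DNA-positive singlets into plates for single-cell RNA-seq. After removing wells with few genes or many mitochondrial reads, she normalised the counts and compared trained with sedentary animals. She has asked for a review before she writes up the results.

First score every well for haemoglobin, averaging log(counts per million + 1) across the adult alpha and beta globin genes. Her filters miss red cells sorted alongside monocytes, because the monocyte supplies both the nucleus and the gene diversity. In mouse blood, roughly two-fifths of passing wells can carry globin despite thorough cleaning, some heavily. That estimate is tentative, so she should measure it in her rats. She should plot the scores, cut any distinct tiers at the valleys and repeat the comparison with tier as a covariate. Deleting positive wells as outliers would waste good monocytes.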